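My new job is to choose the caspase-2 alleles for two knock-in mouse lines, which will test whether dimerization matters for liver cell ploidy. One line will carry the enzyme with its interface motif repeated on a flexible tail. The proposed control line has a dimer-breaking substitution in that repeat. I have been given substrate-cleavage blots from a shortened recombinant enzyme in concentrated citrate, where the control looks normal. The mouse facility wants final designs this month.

What stands out is that the control was checked in truncated enzyme and high salt, while the mice will make full-length protein activated in cells. My first instinct is that better dimerization there would push a weak tail aside. But the tail is a mimic of the partner, so it might be held more firmly instead. It also sits permanently next to an unmutated site. I could end up with two inhibited lines and dismiss a real phenotype as a tagging effect.

With only one control line available, I'll pick a shuffled motif on the same linker, using the same residues with the important contacts displaced.

Before ordering, I'll blot cleavage by equal amounts of full-length unfused, native-tail, shuffled and point-mutant enzymes, using the physiological activator and salt, then confirm in cells. We proceed if the native tail inhibits and the shuffle matches unfused. If the shuffle inhibits, I'll try another and the bare linker.

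This reasoning leans on one related enzyme, where salt, truncation and activation effects weren't disentangled, so I need to match all three.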